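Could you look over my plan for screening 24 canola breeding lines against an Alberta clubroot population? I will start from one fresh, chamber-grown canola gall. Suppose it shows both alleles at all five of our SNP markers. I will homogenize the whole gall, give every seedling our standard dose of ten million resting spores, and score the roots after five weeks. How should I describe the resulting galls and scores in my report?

Each new gall grows from spores in the inoculum, so its diversity depends on what you pool. When the inoculum is just the contents of one washed host cell, even a highly mixed Alberta gall usually gives a nearly pure isolate. Your homogenate combines a great many cells, and ten million spores per seedling is thousands of times a typical small dose of that kind. You have no reason to expect such purity here. Run the screen as planned, treat the new galls as mixed, and report each score as a response to that population.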